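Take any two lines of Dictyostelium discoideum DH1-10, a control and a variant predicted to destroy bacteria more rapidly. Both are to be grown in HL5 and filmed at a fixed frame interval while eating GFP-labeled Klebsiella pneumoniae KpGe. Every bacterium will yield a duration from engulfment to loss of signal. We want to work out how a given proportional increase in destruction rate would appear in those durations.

The harvest density is unspecified. DH1-10 grown to 2–5 × 10⁶/mL gives ingested KpGe a fluorescence half-life near 15 minutes, against a few minutes expected when sparse. If the control half-life is T, an r-fold acceleration saves T(1 − 1/r). For r = 1.5, that is five minutes when T = 15, but one minute when T = 3, which is easily missed. Since density probably influences T, a mismatch could also imitate acceleration. Therefore, match harvest densities and measure T first. Adopt dense cultures only if T is too short and they lengthen it without reducing uptake.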